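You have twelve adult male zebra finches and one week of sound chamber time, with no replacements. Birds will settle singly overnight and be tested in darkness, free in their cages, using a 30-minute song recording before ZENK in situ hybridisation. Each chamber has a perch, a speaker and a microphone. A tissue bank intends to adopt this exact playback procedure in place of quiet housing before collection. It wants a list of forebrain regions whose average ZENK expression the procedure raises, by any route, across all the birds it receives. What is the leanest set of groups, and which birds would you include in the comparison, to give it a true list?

Each bird is first caught, moved and left alone overnight. ZENK messenger RNA induced by handling should have subsided by morning. Any lasting effect of isolation, or of darkness at testing, is part of what the bank will adopt. The comparator must therefore reproduce the quiet housing being replaced, since matching away a feature unique to the new procedure would hide part of its effect.

When the song begins, a male may listen, call, sing, hop or doze. Darkness makes singing less likely without guaranteeing silence, and singing can induce ZENK in HVC, RA and Area X. The microphone makes it tempting to discard vocal birds. That would be defensible for a claim about hearing alone, but the bank asks about increases by any route, and its birds will also be free to reply. Removing responders could erase real entries. Removing sleepy birds, or controls that sing spontaneously, would likewise distort the average.

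For the same reason, noise controls, deafened birds and a separate singing group would consume animals to settle a mechanism nobody has requested. Two groups of six make the best use of them, although a response confined to occasional singers could easily be missed.

At collection, the transcript should be near its peak after 30 minutes, so the timing is sound. Sections then pass through hybridisation, where batch differences could mimic induction if the groups were processed separately. Regions never sampled cannot reach the list, so measurement must extend beyond the auditory forebrain.

Randomise six birds to the exact playback procedure and six to the bank's quiet housing, and include all twelve regardless of behaviour. Balance collection times and hybridisation batches across groups. List regions with higher mean expression from a blinded, forebrain-wide comparison corrected for multiple testing. I am confident this will identify large, consistent increases, but unlisted regions may still have small or infrequent responses.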